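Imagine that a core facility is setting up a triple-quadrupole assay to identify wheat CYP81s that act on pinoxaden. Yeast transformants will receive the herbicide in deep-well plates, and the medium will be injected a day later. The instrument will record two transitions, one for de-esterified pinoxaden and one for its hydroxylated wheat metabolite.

**How would an active enzyme score?** It would show no oxidation product. Such cultures give the carboxylic acid, probably through further oxidation, and no detectable alcohol. Neither transition records the acid.

**What must change before injection?** Add a transition from the acid's precursor, m/z 347.2, while retaining 333.2 for the alcohol. Verify the acid by fragmentation or a standard, and compare it with empty-vector wells.

**What about wells lacking both products?** Cells and microsomes each reveal activities the other misses, so assay those enzymes in microsomes with the expanded method before rejecting them.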